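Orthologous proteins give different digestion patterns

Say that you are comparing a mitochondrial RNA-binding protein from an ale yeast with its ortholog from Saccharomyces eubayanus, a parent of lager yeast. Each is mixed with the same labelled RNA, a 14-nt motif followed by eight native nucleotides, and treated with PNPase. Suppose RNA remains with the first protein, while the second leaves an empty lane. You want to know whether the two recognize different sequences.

Possible cause: The second protein may bind without protecting. PNPase can degrade a short site carrying a 3′ tail even when that RNA binds in a gel shift, so the empty lane does not establish a change in specificity.

Check: Not every lab finds that the tail matters, so test both orthologs on your present RNA and on a matching one ending 0–1 nt after the motif. Keep protein and enzyme amounts equal throughout. On a 20% denaturing gel, compare full-length RNA with a no-PNPase lane for each protein, since either preparation could contain nucleases. Also digest a nonbinding RNA, and a sample with an equal mass of BSA replacing the protein. Adjust the assay if either survives.

Action: If the second ortholog protects only the trimmed RNA, it does recognize the motif, and you should compare the pair on that substrate. If it protects neither, test its binding by gel shift. Where it binds, repeat the comparison with a longer native site or less PNPase.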